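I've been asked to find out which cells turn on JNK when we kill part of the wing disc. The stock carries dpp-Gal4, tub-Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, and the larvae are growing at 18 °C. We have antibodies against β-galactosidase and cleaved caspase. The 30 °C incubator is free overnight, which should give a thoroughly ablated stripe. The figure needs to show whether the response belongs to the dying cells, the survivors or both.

puc-lacZ appears hours after caspase activation and is depleted late in apoptosis, so a dying cell shows it only for a while. An overnight pulse of 16 h plus recovery could leave only survivors labeled, and I would wrongly credit them with the whole response. Dissecting straight after a short pulse would show hardly any induction.

I'll therefore accept less killing. The larvae get 6 h at 30 °C and 6 h back at 18 °C before dissection. For comparison, I'll fix some discs at the end of the pulse and put larvae lacking hid through identical shifts.

Those times rest on qualitative imaging with ptc-Gal4, so with my driver I should sample 0, 6, 12 and 24 h of recovery. If I see caspase with baseline lacZ, I'll extend recovery first. If I see massive death with only survivors labeled, I'll shorten the pulse.

I'll also score GFP separately from caspase. A labeled survivor inside the stripe could be reacting to its own Hid, so it won't prove signaling from dying neighbors.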